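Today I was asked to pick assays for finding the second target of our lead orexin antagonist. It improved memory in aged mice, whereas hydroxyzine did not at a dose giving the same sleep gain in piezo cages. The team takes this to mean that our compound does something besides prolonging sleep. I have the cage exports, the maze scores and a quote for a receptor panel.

There may be no second target to find. Hydroxyzine is a sedating antihistamine, and piezo sensors can mistake calm wakefulness for sleep, so our compound might just produce more real sleep. Vehicle subtraction cannot cancel a drug-specific error. Before ordering the panel, I will request EEG/EMG under vehicle and both drugs at the same doses and dosing time. I need confidence intervals that exclude between-drug differences in total and NREM sleep that are substantial relative to the gain. Until then, longer sleep remains a candidate explanation.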